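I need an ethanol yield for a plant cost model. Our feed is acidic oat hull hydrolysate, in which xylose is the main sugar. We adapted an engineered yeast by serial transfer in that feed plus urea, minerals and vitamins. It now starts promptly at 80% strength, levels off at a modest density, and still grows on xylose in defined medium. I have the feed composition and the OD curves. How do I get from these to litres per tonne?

Most people would multiply total sugar by the theoretical 0.51 g of ethanol per gram and apply an efficiency factor. That assumes the xylose gets eaten. Yeast adapted solely on cheap nutrients can become tolerant yet stop before xylose, which comes after hexoses and acetate. Growth in defined medium does not rule this out.

Measure the sugars left in your hydrolysate culture. Your ceiling in litres per tonne is the kilograms of sugar consumed per tonne, times 0.51, divided by 0.789. If the xylose is gone, carry on with the model.

If much remains, fix the strain before costing the plant. Evolve again with 10 g/L yeast extract in most lines, so that they grow far enough to use xylose, and dilute to OD600 0.1 or less at each transfer. Then screen isolates in concentrated feed with your cheap supplements, judging leftover xylose and biomass before lag. Some may finish the sugar without extract, which keeps it out of your operating costs. This has not been established across feedstocks, so base the final figure on your chosen isolate's measured ethanol.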